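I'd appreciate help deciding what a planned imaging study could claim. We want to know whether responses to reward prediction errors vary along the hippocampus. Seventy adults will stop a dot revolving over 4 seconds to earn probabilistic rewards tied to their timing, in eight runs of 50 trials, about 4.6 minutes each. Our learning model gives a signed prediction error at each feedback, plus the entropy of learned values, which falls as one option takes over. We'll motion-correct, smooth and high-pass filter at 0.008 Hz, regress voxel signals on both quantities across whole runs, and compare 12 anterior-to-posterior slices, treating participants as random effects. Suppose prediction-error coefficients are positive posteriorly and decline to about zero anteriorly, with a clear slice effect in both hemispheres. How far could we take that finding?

Since entropy falls through each run, I first wondered whether fading novelty could produce your gradient. The timescales argue against it. Your filter removes periods longer than 125 seconds, so most drift across a 276-second run disappears. Prediction errors change size and sign about every 5.5 seconds, and much of that variation survives both the haemodynamic response and the filter. Residual drift would have to track those fluctuations after adjustment for entropy, which is unlikely. The entropy coefficient is much more vulnerable.

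Anterior signal loss is also possible. Added noise mainly widens the uncertainty, whereas reduced BOLD sensitivity can shrink coefficients. It would have to be severe to erase a response, which slice-wise signal quality should reveal. Finally, signed errors correlate strongly with reward received, which limits how specifically you can name the signal.

You could reasonably conclude that prediction-error-related BOLD responses vary along the hippocampus and are stronger posteriorly in both hemispheres. The slice effect tests that difference directly, although smoothing makes the 12 slices a gradient without sharp boundaries. To claim a full prediction error, show positive outcome and negative expectation coefficients separately. The finding would not establish that anterior hippocampus is unresponsive, or that posterior hippocampus computes the error or drives learning.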